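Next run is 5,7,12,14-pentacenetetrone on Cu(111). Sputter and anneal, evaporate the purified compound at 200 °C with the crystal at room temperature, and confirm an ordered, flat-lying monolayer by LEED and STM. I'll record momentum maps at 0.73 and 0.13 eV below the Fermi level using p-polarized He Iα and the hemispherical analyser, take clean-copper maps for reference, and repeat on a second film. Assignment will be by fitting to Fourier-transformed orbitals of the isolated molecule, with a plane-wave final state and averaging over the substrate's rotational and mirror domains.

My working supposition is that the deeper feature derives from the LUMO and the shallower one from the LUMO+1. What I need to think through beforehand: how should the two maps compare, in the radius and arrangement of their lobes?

With a plane-wave final state, each map is the orbital's squared Fourier transform, cut at the photoelectron's kinetic energy and weighted by polarization. Lobe positions therefore reflect nodal spacing. Both energies are roughly 16 eV, so the photoemission horizons lie near 2.0 to 2.1 Å⁻¹ and differ by only about 2%.

Could bending or hybridization with copper spoil the gas-phase templates? They would have to reorganise the in-plane nodes. In a flat-lying film, oxygen displacements of a few tenths of an ångström and mixing with metal states should mainly alter intensities and widths, leaving the patterns recognisable.

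The two orbitals are essentially opposite-parity combinations of the quinone π* orbitals, centred about 5 Å apart. They share similar local nodal spacing, but their maxima should interleave along the long molecular axis, offset by roughly 0.6 Å⁻¹.

I therefore expect lobes at similar radii, roughly 1.4 to 1.7 Å⁻¹, but at different azimuths. Domain averaging will multiply and partly merge them, and matching the distinct angular patterns to their respective templates would support the assignment.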